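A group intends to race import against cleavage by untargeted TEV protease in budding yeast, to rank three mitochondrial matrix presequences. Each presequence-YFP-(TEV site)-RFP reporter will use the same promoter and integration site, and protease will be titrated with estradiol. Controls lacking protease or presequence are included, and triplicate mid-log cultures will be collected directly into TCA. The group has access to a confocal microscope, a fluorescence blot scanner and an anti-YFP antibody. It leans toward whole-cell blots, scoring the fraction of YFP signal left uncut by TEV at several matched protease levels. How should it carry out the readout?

The reporter leaves the ribosome presequence first, followed by YFP, the TEV site and RFP. Until that site passes into the mitochondrion, cytosolic protease can cut it. If import wins, the two fluorescent proteins stay joined. If TEV wins, YFP still carries its presequence and can enter anyway. Mitochondria would be yellow in both cases, so microscopy would depend on measuring diffuse, slowly maturing RFP. A blot records the outcome more directly, as roughly 55 versus 28 kDa.

At harvest, I would worry about broken mitochondria exposing protected reporter to TEV, but direct collection into TCA stops the enzyme first. Uncut reporter might also simply have escaped cleavage in the cytosol, but the control without a presequence shows at which doses that happens. Fractionation therefore adds little. The shared promoter and locus, together with a within-lane ratio, limit expression effects, and presequence removal only shifts each band by a few kilodaltons.

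The surviving molecule then sits in acid and is heated in sample buffer. Here the RFP matters, because mature DsRed-type chromophores contain an acylimine that can hydrolyse under these conditions, breaking the backbone about 70 residues into the protein. A reporter that escaped TEV could thus yield a YFP-bearing fragment near 35 kDa. If I counted everything below full length as cleaved, I would underestimate import. Yet this fragment retains its intact TEV site, and the existing protease-free lanes will identify it for each construct. A TEV product still carrying a long presequence could run nearby, but would appear only with protease.

The group should use whole-cell anti-YFP blots, quantified on the fluorescence scanner, with a gel that resolves the 25 to 40 kDa region. I would score full-length reporter plus any RFP-breakage fragment as uncut, divide by that sum plus the TEV products, and rank the presequences by how much protection they retain across matched protease levels.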